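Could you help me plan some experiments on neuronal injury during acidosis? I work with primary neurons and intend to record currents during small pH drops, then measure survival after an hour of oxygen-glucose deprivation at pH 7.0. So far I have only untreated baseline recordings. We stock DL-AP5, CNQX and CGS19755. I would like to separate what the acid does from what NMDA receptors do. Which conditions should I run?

The usual approach is to add DL-AP5 and attribute whatever remains to acid, but the drug itself can enlarge that remainder. Its L-isomer directly potentiates acid-sensing ion channel 1a (ASIC1a), as do glutamate, aspartate, NMDA and AMPA. This matters at about pH 6.6–7.2. The first two steps below count most.

1. Buy pure D-AP5. For recordings, put 50 µM in all solutions with 10 µM NBQX, adding 10 µM LY341495 if metabotropic receptors matter. Do not rely on a lower dose of racemate. Leave out CGS19755, which also blocks glutamate's potentiation of ASIC1a.

2. Give the survival assay four groups: vehicle, D-AP5, ASIC1a inhibition, and D-AP5 plus ASIC1a inhibition. Use 100 ng/mL psalmotoxin-1 or knockout neurons. If D-AP5 helps only when ASIC1a is disabled, suspect a masked NMDA receptor contribution.

3. Measure glutamate in the medium after deprivation. Even the clean three-blocker mixture can raise it severalfold and worsen ASIC-dependent death, so switching isomers may not be enough.

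4. Adjust pH after adding drugs, matching conditions within 0.02 units. An error of 0.1 unit can look like full potentiation.

5. Validate CNQX or any other blocker before use. Step from pH 7.4 to 7.0 at intervals longer than a minute, testing it with and without glutamate, ideally in cells that express ASIC1a but no glutamate receptors. A test at pH 6.0 cannot clear a drug, because the peak is already saturated.

6. Confirm that your acid-evoked current disappears with ASIC blockade or knockout.

7. If you ever find that DL-AP5 fails to protect, report just that observation. Repeat with each isomer separately before drawing conclusions about NMDA receptors.

The evidence behind this advice is still narrow, and it has not been shown directly that L-AP5 cancels neuroprotection. Comparing D-AP5 with and without added L-AP5 would let you check in your own cultures.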